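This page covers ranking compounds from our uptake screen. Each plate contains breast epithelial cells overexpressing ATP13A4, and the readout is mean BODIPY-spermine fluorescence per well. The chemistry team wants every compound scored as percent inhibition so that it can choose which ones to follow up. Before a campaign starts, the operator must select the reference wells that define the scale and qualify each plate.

Fluorescence driven by overexpressed ATP13A4 can stay at vehicle levels under benzyl viologen, even though that drug inhibits native uptake in other cells. Using it to define full inhibition can shrink the scoring window to noise.

1. Give the positive control wells 10 µM methylglyoxal bis(guanylhydrazone) (MGBG) for 30 minutes before labeling, because this competing substrate reduces ATP13A4-driven uptake.
2. Include parental cells and inactive D486N overexpressers under each treatment. Let the mutant define the floor, since MGBG may block only partly.
3. Label with 1 µM probe for two hours, wash, read and subtract background, keeping timing equal so that plates are comparable.
4. Score inhibition as 100 × [1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle)], which removes uptake unrelated to the added pump.
5. Accept plates where MGBG dims wild-type cells without harming viability, because toxicity can mimic inhibition.

MGBG is not ATP13A4-specific, and its use in overexpressers rests on one cell background. Run both reference drugs on a trial plate first.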